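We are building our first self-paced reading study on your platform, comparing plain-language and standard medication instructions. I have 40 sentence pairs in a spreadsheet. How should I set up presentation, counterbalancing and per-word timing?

Use a noncumulative moving window, with each space bar press revealing one word and masking the last. Choose a monospaced font, keep sentences on one line, and log milliseconds between presses, with no deadline.

Make two lists, each with 20 plain and 20 standard sentences, so everyone sees one version of each pair. Alternate list assignment and randomize trial order. Give your spreadsheet one row per version, with item, condition, list, sentence, question and answer columns. Add six practice trials and about 40 fillers, and follow each instruction with a comprehension question that is identical across versions.

Because the wording differs, mark comparable regions such as dose and timing beforehand, include the next two words for spillover, and adjust for word length. Match word counts within pairs where possible, since identical words can be read faster in longer sentences. That is uncertain when lengths are mixed, so check whether your result holds in closely matched pairs. Run both lists yourself and check the export before recruiting.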